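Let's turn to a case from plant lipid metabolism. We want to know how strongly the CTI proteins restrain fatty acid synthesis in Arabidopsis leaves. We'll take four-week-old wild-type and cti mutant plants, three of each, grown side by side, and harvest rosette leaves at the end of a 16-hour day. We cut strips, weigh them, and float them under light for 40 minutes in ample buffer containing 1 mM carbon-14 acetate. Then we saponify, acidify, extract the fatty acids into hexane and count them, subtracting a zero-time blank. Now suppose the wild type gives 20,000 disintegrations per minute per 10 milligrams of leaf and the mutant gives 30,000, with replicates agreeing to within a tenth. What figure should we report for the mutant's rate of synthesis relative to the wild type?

The counts give 30,000 divided by 20,000, or 1.5, and that is a ratio of rates if the label reports synthesis equally well in both genotypes. Acetate becomes acetyl-CoA upstream of acetyl-CoA carboxylase, so it passes through the step that CTI proteins restrain. Forty minutes is also short enough that breakdown of new fatty acids should be minor.

Unequal dilution by the leaves' own acetate is the first thing to consider. To create this result, the precursor's specific activity would have to be 50% higher in the mutant. But 10 milligrams of leaf holds under 10 microlitres of water, so even a generous rough estimate of 1 mM internal acetate gives only about 10 nanomoles, against 1,000 in each millilitre of buffer. With cut strips exchanging with that reservoir, differences in the native pool should have little effect. Unlabelled acetyl-CoA made from pyruvate also dilutes the label, which prevents a simple conversion to absolute carbon flux. However, both genotypes have the same light and acetate supply, and nothing here suggests a large difference in that contribution.

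The other assumption is that equal fresh weight represents comparable tissue. The mutant would need about half as much again of active tissue per milligram, or correspondingly better tracer access, to explain the counts. That is unlikely in leaves of the same age, grown together and harvested at the same hour, unless they are visibly different. Extraction and counting losses should be similar for such closely matched samples, and the blank removes acetate carryover.

I would report that the mutant synthesises fatty acids at about 1.5 times the wild-type rate, an increase of roughly 50%, measured as carbon-14 acetate incorporation per unit fresh weight in illuminated leaf strips. Equivalently, these CTI proteins hold the wild-type rate about one third below the mutant's under these conditions.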